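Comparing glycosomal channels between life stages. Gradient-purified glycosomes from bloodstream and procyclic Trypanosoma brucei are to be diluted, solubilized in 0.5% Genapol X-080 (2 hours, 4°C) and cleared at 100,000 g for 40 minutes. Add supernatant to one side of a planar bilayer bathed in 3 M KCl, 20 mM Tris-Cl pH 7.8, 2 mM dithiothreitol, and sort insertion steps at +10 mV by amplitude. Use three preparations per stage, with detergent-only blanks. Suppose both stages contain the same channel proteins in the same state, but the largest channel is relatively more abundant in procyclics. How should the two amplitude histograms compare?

Detergent extraction followed by planar bilayer recording was developed largely on bacterial and mitochondrial porins. It relies on proteins that survive solubilization, insert spontaneously and remain open in concentrated salt. Glycosomal channels need not all share that robustness, so the histogram represents only those that do. However, identical proteins in the same state should survive and insert similarly from either stage. Different accompanying lipids could alter this somewhat, but dilution into excess detergent and insertion into the same artificial bilayer make a bias large enough to reverse a clear abundance difference unlikely.

Dithiothreitol deserves consideration because reducing a structural disulfide could change a pore's conductance. To distort the comparison, though, it would have to affect the stages differently or abolish the largest channel's activity. Both extracts meet the same 2 mM concentration with their proteins in the same state, and these channels normally face a reducing cytosol, so dependence on a disulfide is unlikely. Any modest shift would be shared.

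The method also assumes that the pores come from the intended membrane. Procyclics have a more developed mitochondrion, so unequal carryover of mitochondrial porin could add events. Gradient purification limits this, and a mitochondrial outer membrane marker would check it. It would matter chiefly when inferring an unknown abundance difference from the recordings, whereas here that difference is given.

The two histograms should therefore have peaks at the same amplitudes, with a larger fraction of procyclic insertions in the highest-amplitude peak and correspondingly smaller fractions in the others. Abundance changes how often a channel inserts, while the current through each copy stays the same, so the mean step rises without any peak moving. The histograms should be normalized to total insertions, and their proportions read as relative insertion frequencies rather than exact protein ratios.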